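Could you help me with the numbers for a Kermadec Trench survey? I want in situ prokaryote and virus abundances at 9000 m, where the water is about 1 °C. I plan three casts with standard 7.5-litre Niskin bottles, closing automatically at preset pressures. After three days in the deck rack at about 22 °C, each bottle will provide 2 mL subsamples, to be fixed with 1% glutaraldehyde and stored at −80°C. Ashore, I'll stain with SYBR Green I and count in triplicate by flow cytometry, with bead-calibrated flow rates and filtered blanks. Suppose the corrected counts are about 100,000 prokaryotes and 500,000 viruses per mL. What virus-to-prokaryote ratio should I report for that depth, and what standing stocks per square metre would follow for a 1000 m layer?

You shouldn't report an in situ ratio or standing stock from these samples. The arithmetic gives a ratio of 5, with 10¹⁴ prokaryotes and 5 × 10¹⁴ viruses per square metre over 1000 m, but those figures would describe water incubated on deck.

Decompression and warming during ascent could disturb the counts, though that lasts only hours, and prompt fixation limits the opportunity for change. The much larger problem is the following three days, unfixed and about 21 °C above the natural temperature. That is long enough for cold- and pressure-adapted cells to die, tolerant cells to multiply through several generations, and viruses to decay or be released by lysis. Either count could shift severalfold, and the ratio could move in either direction. Beads and blanks cannot correct for this, and all three casts would share the bias.

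Subsample as soon as the bottles reach deck, fix cold for about 15–30 minutes, flash-freeze and store at −80 °C. Then apply the same calculation, ideally sampling several depths to represent the layer.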